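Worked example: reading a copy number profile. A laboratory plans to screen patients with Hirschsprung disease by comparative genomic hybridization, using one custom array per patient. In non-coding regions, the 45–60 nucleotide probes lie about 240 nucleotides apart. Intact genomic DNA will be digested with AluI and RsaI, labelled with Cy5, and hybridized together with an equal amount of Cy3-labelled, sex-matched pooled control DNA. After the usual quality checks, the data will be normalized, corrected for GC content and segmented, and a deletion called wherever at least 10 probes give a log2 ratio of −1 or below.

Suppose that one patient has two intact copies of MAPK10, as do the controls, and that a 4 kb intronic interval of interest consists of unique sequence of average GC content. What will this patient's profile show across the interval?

The profile will be flat, with log2 ratios scattered around zero, and no deletion will be called.

Patient and controls each have two copies, so the expected ratio is 1, and its log2 is 0. The 4 kb interval contains roughly 17 probes. Could an artefact on a single array mimic a deletion? An individual probe may read low, but a call requires at least 10 to fall to half the control signal or less. Unique sequence, average GC content and intact DNA give no reason for such a coordinated drop, and both samples compete for the same probes. Segmentation will therefore merge the interval with its normal flanks.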